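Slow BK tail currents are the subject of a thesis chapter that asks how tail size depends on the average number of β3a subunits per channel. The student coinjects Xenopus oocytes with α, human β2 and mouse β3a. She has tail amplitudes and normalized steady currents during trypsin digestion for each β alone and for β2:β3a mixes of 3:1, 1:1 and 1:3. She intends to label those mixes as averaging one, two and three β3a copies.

The copy numbers must be derived from incorporation. Let injected amounts Q2 and Q3 supply subunits in the proportion sQ2:Q3. The β2 fraction is then p = sQ2/(sQ2 + Q3), and four filled sites average 4(1 − p) copies of β3a.

For this pair, s is about four or greater, even though β3a expresses efficiently alone and inactivates faster. Taking s = 4, her mixes would average only 0.3, 0.8 and 1.7 copies. Her labels would make each β3a seem much too weak.

Digestion supplies an estimate of s that does not rely on tails. A domain remains intact with probability a = exp(−t/τ2) or b = exp(−t/τ3), using time constants from the single-β controls. Sustained current requires four cuts, so randomly mixed channels recover as [1 − pa − (1 − p)b]^4, and segregated channels as p(1 − a)^4 + (1 − p)(1 − b)^4.

She should inject a new series at 1:4, 1:8, 1:12 and 1:24, with β2:α near 1:1, common stocks and one oocyte batch. She should then fit each expression to the whole series, varying only s. If mixing describes every ratio better, she can plot tails against 4(1 − p), remembering that a good fit does not establish independent assembly.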